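An annotation program has one job, which is to tell you what genes are there. Give it a gene that's chopped off at the edge of an assembled sequence, though, and it may say nothing. That's how a methane-eating microbe with two copies gets credited with one. A tool that knows its target in just one guise will undercount it.

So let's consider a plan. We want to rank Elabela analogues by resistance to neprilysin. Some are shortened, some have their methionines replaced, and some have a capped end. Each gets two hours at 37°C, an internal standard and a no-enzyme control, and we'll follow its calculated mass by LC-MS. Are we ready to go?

Think of the mass filter as our annotation program. What would it skip? A whole peptide whose methionine has taken on oxygen. For Elabela, that can be getting on for half the material. We should suspect it in any analogue that keeps methionine, so the replacements could win our ranking without being any harder to cut.

We need one change, then. Oxidized peptide hasn't been cleaved, and we have to count it. Our controls won't do that for us, because oxidation may come with the enzyme preparation. Scan each analogue's first and last samples for gains of 16 and 32 daltons. Record those forms throughout, add them to the unmodified peptide, and rank on the fraction of that normalized total remaining.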